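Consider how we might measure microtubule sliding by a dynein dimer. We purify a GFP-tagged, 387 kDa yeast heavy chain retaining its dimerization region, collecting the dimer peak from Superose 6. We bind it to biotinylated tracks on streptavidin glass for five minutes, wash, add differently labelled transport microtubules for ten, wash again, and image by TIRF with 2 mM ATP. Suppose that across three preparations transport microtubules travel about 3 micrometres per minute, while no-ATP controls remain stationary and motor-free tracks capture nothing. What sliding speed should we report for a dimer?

The obvious reading is that dynein dimers bridge the two microtubules and slide them at about 3 micrometres per minute. Capture requires the motor, and movement requires ATP.

We would be crediting the wrong species if aggregates were doing the bridging, since a clump of motors could also pass both controls. However, we collected the dimer peak, at roughly 800 kDa, from a column that separates it from large aggregates, which elute earlier. Clumps would have to re-form after purification and dominate the activity in all three preparations, and nothing here suggests that. Nor do we need them to explain bridging, because a dimer has two microtubule-binding domains and can place one on each filament. Washing also removes free motor before the transport microtubules arrive, limiting further assembly.

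The straightforward reading holds. Each overlap may contain several dimers, so we describe the measurement as microtubule sliding driven by dimeric dynein, and we report a speed of about 3 micrometres per minute, or 50 nanometres per second.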